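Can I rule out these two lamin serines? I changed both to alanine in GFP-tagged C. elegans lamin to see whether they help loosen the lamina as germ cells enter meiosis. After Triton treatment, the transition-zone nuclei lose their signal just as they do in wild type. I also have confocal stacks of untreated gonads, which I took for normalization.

Best answer: First measure the rim-to-interior ratio in those untreated gonads. Remaining phosphorylation may let Triton strip lamin even when its normal inward shift has failed.

On single equatorial planes, use mean intensities to calculate Q = (rim − background)/(interior − background) per nucleus. For each gonad, calculate D = mean transition-zone Q/mean mitotic Q. Compare genotypes directly, with gonads as replicates. Wild type should fall below 1. If your mutant sits closer to 1, the serines contribute despite normal extraction. If both assays look normal, test larger site combinations before excluding them.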